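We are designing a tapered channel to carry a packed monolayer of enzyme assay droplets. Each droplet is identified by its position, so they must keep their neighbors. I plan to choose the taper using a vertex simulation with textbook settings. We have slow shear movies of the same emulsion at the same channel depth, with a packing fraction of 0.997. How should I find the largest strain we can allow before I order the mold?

Calibrate the simulation's swap threshold first, or you may approve a taper that scrambles your droplets. Textbook settings wait for junctions to touch, but contacts can fail abruptly with about a junction's width still flat, even between non-sticky droplets. This roughly doubles the cutoff.

Support for that figure is limited to one emulsion system. In your movies, measure junction center separation at the onset of many collapses, checking other frame and flow rates. Enter that cutoff and verify that the model reproduces your droplets' elongation at yield. Then simulate the tapers, staying comfortably below the strain at which swaps first appear.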